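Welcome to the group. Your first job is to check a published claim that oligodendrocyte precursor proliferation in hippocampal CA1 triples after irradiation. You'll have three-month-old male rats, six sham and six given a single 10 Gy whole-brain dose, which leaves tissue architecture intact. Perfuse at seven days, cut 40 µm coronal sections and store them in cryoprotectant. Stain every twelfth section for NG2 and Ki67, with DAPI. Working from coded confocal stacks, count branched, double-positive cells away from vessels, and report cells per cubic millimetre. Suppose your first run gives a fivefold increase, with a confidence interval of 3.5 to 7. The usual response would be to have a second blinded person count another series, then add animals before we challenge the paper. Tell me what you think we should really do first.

My interval excludes three, but the published estimate has its own uncertainty, so the results may be compatible, and both show a large increase. Before treating the excess as a disagreement, I want to know whether my method could inflate it.

Shrinkage would raise cells per cubic millimetre, but turning threefold into fivefold requires a 40% volume loss relative to shams, which is implausible with intact architecture. Cryoprotectant storage and incomplete antibody penetration could lose signal, but should affect both groups similarly. Coding limits my own bias, and sections 480 µm apart cannot contain the same nucleus. Pericytes express NG2, although excluding cells on vessels deals with most of them.

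The radiation is harder to dismiss, because only one group receives it and it acts on more than precursors. It can arrest cells that remain Ki67 positive, which limits what I can call proliferation, though that would affect any Ki67 count at this dose and time. It also activates microglia and can stimulate their division. Activated microglia and macrophages can express NG2 in injured rat brain, and microglia are branched and lie away from vessels. Such a cell could meet every one of my criteria, and neither DAPI nor intact architecture would rule it out.

Could that matter enough? If the true increase were threefold and the sham counts were clean, two in every five cells counted after irradiation would have to be something else. That is a lot, and I have no evidence that it is happening, but even a smaller share could bring three inside my interval. A second counter would accept the same cells, and more animals would only make a biased estimate more precise. Meanwhile, I have eleven unused series per rat in storage.

I would first stain one spare series from all twelve rats for NG2, Ki67 and the lineage marker Olig2, with Iba1 in the fourth channel to identify microglia. Still working from coded stacks, I would recalculate the ratio using only double-positive cells that also express Olig2 and lack Iba1. I'm unsure whether the fivefold figure will fall, but fairly confident that cell identity is the thing to settle before using more animals.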